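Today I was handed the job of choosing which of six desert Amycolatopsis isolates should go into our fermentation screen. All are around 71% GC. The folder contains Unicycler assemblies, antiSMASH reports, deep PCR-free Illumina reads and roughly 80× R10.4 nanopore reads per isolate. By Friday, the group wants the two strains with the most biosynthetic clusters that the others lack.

Calling a cluster unique means claiming five absences, so my ranking depends on completeness. Unicycler starts with a short-read graph, and at this GC it can omit entire clusters despite excellent mean depth. One omission could penalise a good strain and make a shared cluster look unique elsewhere.

My first job is therefore to assemble each isolate from nanopore reads alone. With R10.4 at this depth, short-read polishing should add little. I will subsample to see whether length and contiguity have levelled off.

Next I will align each new assembly to its Unicycler counterpart, discount contaminants and duplicated ends, and annotate both. Experience varies among labs and evidence above 70% GC is thin, so I need these alignments to learn whether our genomes are affected.

I will match clusters across isolates by nucleotide sequence, flagging split ones so that I do not count them twice. For each apparently unique cluster, I will map the other five isolates' raw long reads to its carrier. I will rank the strains once reads and long-read assemblies agree.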